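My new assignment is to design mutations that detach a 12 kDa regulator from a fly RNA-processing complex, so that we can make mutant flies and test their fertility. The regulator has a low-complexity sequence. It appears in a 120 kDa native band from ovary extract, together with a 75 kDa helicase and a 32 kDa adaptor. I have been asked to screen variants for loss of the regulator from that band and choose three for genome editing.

The whole screen depends on the regulator being bound in that band. The masses total 119 kDa, but this sequence may well be disordered. Its real complex could run much higher, with regulator oligomers overlapping a helicase–adaptor pair at 120 kDa. I could spend months making flies defective only in self-association.

Before choosing mutations, I need measured positions for every candidate. I'll titrate each purified protein alone on native and SDS gels, watching for a ladder that denatures to one band. Then I'll assemble the pairs and the trio, check their contents, and run them chilled beside ovary extract, probing full lanes for all three.

I'll also compare helicase knockout and rescue cells, with expression measured. Regulator that stays at 120 kDa without helicase is probably independent of it. Whichever band both matches the trio and tracks co-immunoprecipitation will become my provisional screening readout.

The evidence from other labs is uneven, and disorder supplies no fixed correction factor, so I need these checks before ordering any variants.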